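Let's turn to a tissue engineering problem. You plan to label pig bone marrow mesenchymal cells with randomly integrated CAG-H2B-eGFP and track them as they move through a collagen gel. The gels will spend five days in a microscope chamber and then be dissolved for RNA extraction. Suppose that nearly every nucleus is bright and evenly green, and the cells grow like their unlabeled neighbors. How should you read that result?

The usual reading is that an evenly labeled, normally growing culture is ready to use. The weakness of that reading is that it tells you nothing about what happens months later in an animal. Pigs made with CAG-H2B-eGFP, together with interferon-β matrix attachment regions and PGK-puro, can start from lovely cells and still develop tremor, ataxia and hind limb lameness at three to five months. It may be the amount of fusion protein, or it may be those other elements. If you were founding a herd, I'd tell you to knock the reporter into one ACTB allele and wait for healthy adults.

Now, where do your cells end up? They spend five days in a gel, and then you extract their RNA. No pig is ever made from them, so that weakness has no bearing on your experiment. Short-term labeling of cultured mesenchymal cells is a perfectly appropriate use of CAG, and your early screen measures just what you need to know.

So do the ordinary things. First, compare the green signal with a DNA stain in a spare well, to confirm that it is nuclear and to count the labeled fraction. Second, seed a trial gel and make sure you can pick out nuclei at the greatest depth you intend to follow. Third, set the exposure so that dim nuclei are detectable and bright ones don't saturate, using as little light as you can. Fourth, take frames often enough that a cell moves much less than the distance to its neighbor, or your software will swap their identities. Fifth, keep one gel out of the light, so you can tell whether imaging affects growth. Then collect your tracks and harvest on day five.

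You can take this result at face value. The labeling has worked, so go ahead with these cells.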